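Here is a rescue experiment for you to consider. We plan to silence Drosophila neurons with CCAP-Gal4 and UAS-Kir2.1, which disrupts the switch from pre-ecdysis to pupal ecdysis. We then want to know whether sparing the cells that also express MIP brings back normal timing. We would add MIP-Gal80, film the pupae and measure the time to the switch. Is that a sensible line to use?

Yes, it is. You may remember that picking Gal80 by marker name can disappoint. In wandering larvae, CCAP-Gal80 leaves some MIP-Gal4-driven EGFP in the CCAP neurons of abdominal neuromeres 1–4, so we exclude those cells with Burs-Gal80 or Pburs-Gal80. But look at which way round today's cross is. CCAP supplies the Gal4 and MIP supplies the Gal80, and with Kir2.1 that combination restores normal timing of the switch. Go ahead with MIP-Gal80, and film those pupae beside your usual unsilenced and no-Gal80 controls.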